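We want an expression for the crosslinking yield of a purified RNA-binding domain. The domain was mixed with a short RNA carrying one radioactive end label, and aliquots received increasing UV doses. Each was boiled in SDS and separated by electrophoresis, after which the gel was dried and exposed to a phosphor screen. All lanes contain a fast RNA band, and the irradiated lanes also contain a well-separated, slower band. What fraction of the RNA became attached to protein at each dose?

A hasty answer based on the slow band alone would confuse loading differences with differences in yield. The usual within-lane fraction avoids this, provided that each band represents what we think it does.

That condition needs checking when complexes are transferred to nitrocellulose. Depending on the product, the membrane can retain non-crosslinked RNA, often contributing around a tenth of a CLIP signal and sometimes more. Here the gel itself was dried and imaged. There was no membrane to retain anything, and free RNA is resolved in its own band, so the ordinary derivation applies.

1. Let N be the number of labelled RNA molecules loaded in a lane, and let f be the fraction covalently attached to protein.
2. Boiling in SDS disrupts noncovalent binding. Thus fN molecules migrate slowly with the protein, while (1 − f)N migrate as free RNA.
3. Each molecule carries one label, so both populations give the same signal per molecule, k, within the linear range of the screen.
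4. Draw a box around each band and subtract the signal of an equal, empty area nearby. The corrected slow band is S = kfN, and the corrected fast band is F = k(1 − f)N.
5. Adding these gives S + F = kN. Dividing then gives f = S / (S + F). Both loading and exposure time cancel, which is why this fraction can be compared across lanes.
6. Calculate f for every aliquot from an unsaturated scan and plot it against UV dose.

Report f as the fraction of RNA crosslinked under these conditions. It is not the fraction bound, since only some bound molecules form a crosslink. No allowance for membrane retention or comparison of suppliers is needed.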